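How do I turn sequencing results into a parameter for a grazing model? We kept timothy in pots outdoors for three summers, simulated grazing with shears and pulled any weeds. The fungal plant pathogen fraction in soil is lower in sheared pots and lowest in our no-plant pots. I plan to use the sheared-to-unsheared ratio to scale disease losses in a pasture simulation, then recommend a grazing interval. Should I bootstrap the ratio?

Find out which fungi produce that ratio and what they infect. For every variant, calculate its difference in mean relative abundance between treatments, divided by the difference for all pathogens together. Check the identification of those at the top, and consult host records beyond the lifestyle label.

This matters because "plant pathogen" includes parasites of mosses, which readily settle in outdoor pots and outlast weeding. One such variant can create most of a treatment effect, or hide one. Your no-plant pots offer no protection, as removing timothy also changes shade, moisture and companion organisms. Bootstrapping could give you a tidy interval around a moss parasite's response, and your grazing advice would inherit the mistake.

Recalculate the ratio without the dominant variant, and again without specialists on other hosts. Run the simulation with each version. If the reduction disappears once those specialists are gone, these data do not support a disease benefit from grazing. If timothy pathogens account for it, retain them and bootstrap, though you still need disease measurements to convert reads into losses.

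How often moss is responsible is poorly known, so check old photographs and test moss and timothy tissue separately.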